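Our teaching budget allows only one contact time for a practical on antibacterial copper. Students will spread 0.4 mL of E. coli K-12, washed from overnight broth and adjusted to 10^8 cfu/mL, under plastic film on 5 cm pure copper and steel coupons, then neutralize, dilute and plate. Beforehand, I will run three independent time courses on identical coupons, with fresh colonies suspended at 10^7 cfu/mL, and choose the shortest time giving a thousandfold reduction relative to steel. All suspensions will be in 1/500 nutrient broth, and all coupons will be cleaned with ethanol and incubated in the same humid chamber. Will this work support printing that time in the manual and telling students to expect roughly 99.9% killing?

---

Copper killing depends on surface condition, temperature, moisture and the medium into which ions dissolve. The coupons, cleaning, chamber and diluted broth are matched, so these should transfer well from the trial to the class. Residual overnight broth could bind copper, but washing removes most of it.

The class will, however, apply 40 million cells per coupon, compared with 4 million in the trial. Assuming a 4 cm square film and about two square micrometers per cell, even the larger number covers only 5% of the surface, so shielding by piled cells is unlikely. Extra biomass might bind dissolved copper, but the coupon can replace those ions, so chemical protection cannot be assumed either.

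Are the cells themselves equivalent? The trial takes them from agar and the class from overnight broth. They will have had different supplies of oxygen and nutrients, which could alter their envelopes and stress defenses. Three repeats with colonies would never reveal that.

Reasoning identifies this gap, but its direction comes only from a small body of experimental results: liquid-grown E. coli tends to withstand copper better than agar-grown E. coli. Density, on limited evidence, makes little difference to the fraction killed. Experience varies between laboratories, so the effect has to be checked locally.

As designed, the trial does not justify printing that time with a 99.9% expectation, since a time barely sufficient for colonies may well be too short in class. Calibrate instead with three independent overnight broth cultures, washed and adjusted to 10^8 cfu/mL, and choose a time that clears three logs in each.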